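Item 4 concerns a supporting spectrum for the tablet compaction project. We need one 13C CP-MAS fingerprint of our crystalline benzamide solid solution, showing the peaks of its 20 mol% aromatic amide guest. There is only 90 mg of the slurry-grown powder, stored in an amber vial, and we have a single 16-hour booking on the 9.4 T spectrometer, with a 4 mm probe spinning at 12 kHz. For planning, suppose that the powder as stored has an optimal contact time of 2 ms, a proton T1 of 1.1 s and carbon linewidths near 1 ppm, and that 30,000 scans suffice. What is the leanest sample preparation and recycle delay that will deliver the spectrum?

The spectrometer will record carbon signal borrowed from protons, so the proton T1 sets how quickly I can repeat. Sensitivity per hour peaks near 1.26 times T1, which gives about 1.4 s. Adding 2 ms of contact and roughly 25 ms of acquisition, I get just under 12 hours for 30,000 scans, leaving four for packing, tuning and referencing.

I would normally wonder about slow relaxation in a rigid aromatic crystal, but the 1.1 s applies to this powder as stored. Grinding or adding a relaxation agent therefore buys nothing I need, and could alter the solid I want to fingerprint. Could that single T1 conceal a slowly relaxing guest? In a solid solution, host and guest share a lattice, and proton spin diffusion should still equalize their recovery at 12 kHz. Their cross-polarization efficiencies may differ, but I only need visible peaks, without measuring composition from their areas.

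Next I ask whether something else could be mistaken for a guest peak. Carbon resonates near 100.6 MHz, so sidebands fall about 119 ppm from their parents. Carbonyls near 170 ppm put one near 51 ppm, and the aromatic sidebands also land outside the region of interest. Some host and guest lines may overlap at 1 ppm width, but further preparation would not separate them, and the stated scan count already covers sensitivity.

That leaves material and hardware. A 4 mm rotor takes roughly 50 to 90 mg of organic powder, so I have enough, and it is recoverable. The radiofrequency duty cycle is about 2%, which is ordinary for such a probe.

I would pack the powder as stored directly into the 4 mm rotor, with no grinding or additives, and use a 1.4 s recycle delay with the 2 ms contact. The 30,000 scans will take about 12 hours. On these planning figures, I am confident that this delivers the fingerprint within the booking.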